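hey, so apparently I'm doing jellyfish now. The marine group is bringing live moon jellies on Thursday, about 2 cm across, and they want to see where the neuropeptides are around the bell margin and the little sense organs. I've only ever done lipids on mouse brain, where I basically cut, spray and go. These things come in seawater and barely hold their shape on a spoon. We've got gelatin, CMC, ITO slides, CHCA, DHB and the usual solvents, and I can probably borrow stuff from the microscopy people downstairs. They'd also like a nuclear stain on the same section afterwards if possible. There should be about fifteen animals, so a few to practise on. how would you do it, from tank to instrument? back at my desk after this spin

I'd embed them unfixed and cryosection, spending the practice animals on salt removal, since seawater suppresses peptides, and on drying.

Relax them in isotonic magnesium chloride mixed 1:1 with seawater, dip for a few seconds in deionised water, and wick dry. Lay them flat in barely warm 10% gelatin, mark the rhopalia's positions, and freeze in dry ice cooled isopentane. Avoid OCT.

Cut parallel to the bell at 16 µm, around −25 °C, collecting every section through the margin onto polylysine coated ITO. Wash in cold 70% and 95% ethanol, 30 seconds each. Surface tension can crack fragile sections as they dry, so ask downstairs for a CO₂ critical point dryer, which avoids it. Rinse in isopropanol for 30 seconds and load them still submerged. It's unproven for jellyfish, so compare cracking and peptide signal with desiccated neighbours. If sections disintegrate, try drying margin pieces flat on the slide.

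Spray CHCA at 5 mg/mL in 50% acetonitrile with 0.1% TFA. Image in positive mode, m/z 500 to 3000, at 20 µm, checking a spotted standard on tissue first. Afterwards, remove matrix with ethanol, fix in 4% paraformaldehyde and stain with DAPI.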